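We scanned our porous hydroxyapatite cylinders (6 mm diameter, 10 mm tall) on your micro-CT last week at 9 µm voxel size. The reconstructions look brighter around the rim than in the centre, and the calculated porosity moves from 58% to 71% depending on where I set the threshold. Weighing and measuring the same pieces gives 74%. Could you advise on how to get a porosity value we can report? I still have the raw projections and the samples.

I would report 74% as total porosity, provided you used the theoretical density of hydroxyapatite (3.16 g/cm³) and fully dry samples, and use the CT for macroporosity and pore architecture. The bright rim is almost certainly beam hardening, which stops one threshold from fitting both rim and centre. You can probably correct it without rescanning.

1. Reconstruct the projections again, increasing the beam hardening correction until struts are equally bright from edge to centre. A dark rim means you have overcorrected.
2. Draw a cylindrical volume of interest about 0.3 mm inside the surface, excluding the end slices.
3. Apply a light median filter and an Otsu threshold, then check the overlay against the grey images. Keep the procedure identical for all samples.
4. Shift the threshold by 5% each way to report its sensitivity, and give the mean and standard deviation for at least three cylinders.

Expect the CT value to stay below 74%, because pores under roughly 20 to 30 µm are not reliably resolved, so do not tune the threshold to match. SEM of a broken strut will show whether micropores explain the gap, and Archimedes weighing after vacuum wetting gives open porosity.

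If the rim persists, we can rescan at about 90 to 100 kV with an aluminium and copper filter.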